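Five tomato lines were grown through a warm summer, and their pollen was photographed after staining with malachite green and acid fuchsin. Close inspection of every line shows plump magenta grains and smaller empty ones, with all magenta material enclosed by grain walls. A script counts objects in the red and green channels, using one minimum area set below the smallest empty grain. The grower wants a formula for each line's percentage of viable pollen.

Start with what produces each count. Suppose the images contain V viable grains and A aborted ones. Every grain shows in red, so R = V + A. Stained cytoplasm shows in green, so G = V + B, where B is the number of stained objects that pass the size filter without being grains.

The script therefore reports 100 × (V + B) / (V + A).

B matters in genotypes whose viable grains carry little fuchsin-positive blobs outside the wall, probably extruded cytoplasm. These add to green alone, and excluding them calls for a higher green minimum, just below the smallest viable grain.

In these tomatoes, however, all the magenta material is inside the walls. Thus B = 0, and the expression reduces to 100 × V / (V + A), which is the quantity wanted. Raising the green minimum would have nothing to remove.

Keep the single cutoff. Sum each channel over about 1,000 grains per sample, check on an overlay that touching grains were separated, and report 100 × G / R as viability by staining.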